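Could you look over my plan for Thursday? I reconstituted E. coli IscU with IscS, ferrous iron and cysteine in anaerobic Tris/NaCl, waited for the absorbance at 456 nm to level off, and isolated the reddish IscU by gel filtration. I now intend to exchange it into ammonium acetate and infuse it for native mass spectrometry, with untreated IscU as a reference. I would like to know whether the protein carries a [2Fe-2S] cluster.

Exchange the sample into deoxygenated ammonium acetate as planned, and keep it anaerobic all the way to the source so that the cluster survives.

Acetate causes trouble when assembly has to take place in the spray solution, because it inhibits the IscS-driven reaction. That kind of experiment calls for 200 mM ammonium formate at pH 8.0 and an optical rate check against Tris/NaCl. Your cluster was made in Tris/NaCl, and you have already isolated the product. No enzyme needs to work during the measurement, so your usual buffer is appropriate.

Run the untreated IscU first, then the reconstituted sample with the same gentle source settings. Begin below 15 µM protein to reduce the risk of blocking the nebulizer. Deconvolute both spectra and look for a species roughly 174–176 Da heavier than the apoprotein.

Do not count peaks at multiples of +32 Da as evidence of a cluster, since sulfur adducts can form without iron. If the assignment is ambiguous, prepare a batch with iron-57, which should move a [2Fe-2S] peak up by about 2 Da.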